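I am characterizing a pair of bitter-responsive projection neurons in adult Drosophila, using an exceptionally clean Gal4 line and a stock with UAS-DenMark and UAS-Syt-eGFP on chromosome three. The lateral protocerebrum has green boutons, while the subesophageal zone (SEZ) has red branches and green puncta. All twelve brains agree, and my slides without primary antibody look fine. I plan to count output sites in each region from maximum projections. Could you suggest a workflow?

What stands out is that the green puncta lie in the SEZ and come from that particular double reporter. It can stain this region aberrantly, apparently without Gal4, making a dendrite look mixed. Your clean driver cannot prevent this, and all twelve brains share the reporter. Leaving out the primary antibody checks the staining procedure but does not test for unwanted GFP expression.

The first step below matters most.

1. Cross the same stock to flies without Gal4. Dissect, stain and image several progeny alongside new experimental brains, using identical settings.
2. Inspect any images of unrelated drivers crossed to this stock. Suspect any green SEZ pattern that recurs.
3. Map your neurons separately with a membrane marker, preferably in single-cell clones. Check puncta against their branches in single optical sections, because maximum projections can overlay unrelated fibers.
4. Set your threshold from the variation among control brains. Count only puncta that follow the branches and are absent from, or clearly brighter than, the matching location in controls. Treat the lateral protocerebrum the same way. Do not mask the entire SEZ, since true terminals can sit amid background.
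5. If doubt remains, use an independent presynaptic marker such as tagged Bruchpilot-short, with its own driverless control.

Until then, report that the labeling suggests SEZ input and lateral protocerebral output. Mention the SEZ puncta and say that you did not interpret them as output because the reporter can label that area aberrantly. Should the controls show the same pattern, identify it as background in the figure legend. Local output would then be unproven, though still possible.

The evidence for this problem is one laboratory's qualitative observation, and its cause, strength and occurrence in other insertions are unknown. If your own controls are blank in the SEZ, you can set the concern aside and count normally.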